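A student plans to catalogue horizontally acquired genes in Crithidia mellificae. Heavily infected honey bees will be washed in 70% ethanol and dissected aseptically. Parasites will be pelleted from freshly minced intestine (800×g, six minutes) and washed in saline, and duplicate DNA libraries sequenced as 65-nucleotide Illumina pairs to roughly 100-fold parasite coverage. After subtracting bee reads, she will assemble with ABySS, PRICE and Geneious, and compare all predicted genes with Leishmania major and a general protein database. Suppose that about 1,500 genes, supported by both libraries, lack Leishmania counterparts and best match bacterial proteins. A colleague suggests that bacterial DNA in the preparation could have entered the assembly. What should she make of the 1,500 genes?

The colleague's suggestion matters if bacteria could reach the pellet in quantity and their sequences survive the analysis. A honey bee gut holds roughly a hundred million to a billion bacteria, which surface ethanol and aseptic dissection leave untouched. Spinning at 800×g leaves many free bacteria suspended, but brings down clumps, biofilm and cells attached to minced tissue, and these pellet again at every wash. Subtracting bee reads does not remove their DNA. With the parasite at 100-fold coverage, a bacterium at a fifth of that genome copy number would still assemble into contigs containing whole genes.

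Those genes would lack Leishmania counterparts and best match bacterial proteins, exactly as observed. Agreement between libraries offers no reassurance, since both sample the same gut community. The number is also telling: 1,500 genes would be nearly a fifth of a typical trypanosomatid's complement, but could easily come from one partly assembled bacterial genome.

Some real transfers may be among them. To find these, she should look for candidates joined to unmistakable trypanosomatid genes, with read pairs spanning the junctions and coverage and base composition matching the parasite. Wholly bacterial contigs, especially close matches to Gilliamella, Snodgrassella or lactobacilli, should be set aside. The survivors need phylogenetic analysis and junction PCR on a bacteria-free culture.

Most of the 1,500 genes very probably belong to gut bacteria, and she should not report the list as horizontally acquired.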